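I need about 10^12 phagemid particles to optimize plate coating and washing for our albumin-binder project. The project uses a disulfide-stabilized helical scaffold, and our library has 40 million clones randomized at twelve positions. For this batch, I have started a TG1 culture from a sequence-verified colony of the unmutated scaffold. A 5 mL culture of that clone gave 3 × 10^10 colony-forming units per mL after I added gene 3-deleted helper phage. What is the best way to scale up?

Scale up by superinfection, just as you did in the small culture. This batch contains only the unmutated scaffold, so your pilot tested exactly what you intend to produce.

1. Grow 50 mL to mid-log phase at 37°C with phagemid selection.
2. Infect with the same amount of helper per cell as before.
3. Select for both phagemid and helper overnight, keeping the temperature and aeration comparable.
4. Remove the bacteria and titer on TG1. At your previous yield, about 34 mL contains the particles you need.

A parent pilot becomes misleading when it stands in for a randomized pool containing variants that harm the host. Yields can then drop by orders of magnitude, perhaps through reinfection of the producers, although that mechanism is unproven. Such pools can be packaged by electroporating their DNA into an F-negative strain that maintains the helper as a plasmid. Your single clone gives no reason to do that. When you reach the library itself, measure its yield at small scale before choosing.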